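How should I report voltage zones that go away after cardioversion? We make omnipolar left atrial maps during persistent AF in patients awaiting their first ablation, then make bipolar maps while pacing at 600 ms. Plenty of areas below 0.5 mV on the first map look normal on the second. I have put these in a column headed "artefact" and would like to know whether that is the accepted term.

Atrial voltage depends on rate, and some tissue only reads low when activated nearly as fast as in AF. Your slow map cannot reveal that tissue, so rename the column "indeterminate". Most of those areas would probably return with rapid pacing.

In future cases, add an otherwise identical map at 250 ms, with 1:1 capture and blood pressure monitoring. Using the same cutoff, report zones as fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal on both. Only the last group has failed to reproduce.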